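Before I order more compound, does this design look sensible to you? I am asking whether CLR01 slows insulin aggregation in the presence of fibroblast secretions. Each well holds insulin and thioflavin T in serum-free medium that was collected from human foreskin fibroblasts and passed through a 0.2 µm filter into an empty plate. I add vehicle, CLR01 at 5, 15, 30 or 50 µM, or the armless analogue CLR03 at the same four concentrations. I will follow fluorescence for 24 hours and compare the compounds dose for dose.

Yes, keep all four pairs. Matching every dose becomes a problem when the signal depends on living cells and the control harms them. With fibroblasts in serum-free medium, CLR03 can do that above roughly 17 µM, even though CLR01 is tolerated at 50 µM. That boundary is approximate, and a cell assay would need its own viability titration. Your medium, however, is taken off the fibroblasts and filtered before either compound is added. There are no cells in the wells to injure, so there is no reason to cap CLR03 on those grounds.

Run replicate wells with the same solvent concentration throughout, and subtract blanks containing medium, dye and compound without insulin. Extract the lag time and plateau from each curve. Then compare CLR01 with CLR03 at each concentration, including 50 µM, with vehicle showing uninhibited aggregation. As with any thioflavin assay, confirm the main result independently, for example by measuring soluble insulin after centrifugation. If CLR01 delays aggregation while CLR03 follows vehicle, you can take that as support for a role of the binding arms.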